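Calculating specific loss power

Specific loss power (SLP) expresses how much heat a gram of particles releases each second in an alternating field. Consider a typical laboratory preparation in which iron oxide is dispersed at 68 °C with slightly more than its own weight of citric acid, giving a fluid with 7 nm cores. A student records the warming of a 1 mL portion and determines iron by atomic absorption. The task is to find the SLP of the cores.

The numerator is straightforward: power P equals heat capacity times dT/dt, corrected for background and heat loss. The denominator needs more care. Warm citric acid attacks the oxide as well as coating it, and commonly about half the iron ends up in complexes or minute fragments that scarcely heat. Atomic absorption includes them all, making the cores appear weaker than they are.

The appropriate mass comes from the fluid's spontaneous moment. A sealed volume v is frozen and measured in fields up to about 5 T. Once water and holder contributions are removed, the linear high-field branch is extended back to zero field. Its intercept, m₀, excludes paramagnetic iron. Then

c = m₀/(σv), and SLP = P/(c × heated volume),

with the final mass expressed in grams. Here σ is the bare cores' specific magnetization, approximately 50 A·m²/kg at this size. Any error in σ passes proportionally into SLP.

The assay supplies a check through the magnetic fraction, 0.70c/(total iron concentration), which should approach one in a citrate-free control. Total iron also remains the proper basis for heating per administered iron dose.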